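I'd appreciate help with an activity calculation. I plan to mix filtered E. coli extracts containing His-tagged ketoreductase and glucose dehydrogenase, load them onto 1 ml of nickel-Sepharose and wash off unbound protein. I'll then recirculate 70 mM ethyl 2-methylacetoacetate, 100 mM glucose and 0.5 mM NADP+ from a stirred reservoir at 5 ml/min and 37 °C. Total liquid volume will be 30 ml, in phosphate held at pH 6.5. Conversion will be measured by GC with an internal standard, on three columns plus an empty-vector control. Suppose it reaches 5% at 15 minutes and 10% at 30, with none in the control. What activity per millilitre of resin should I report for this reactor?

I'll picture an ester molecule going round the loop. It spends most of its time in the reservoir, crosses the bed in about 12 seconds or less, and returns roughly every six minutes. It reacts only in the bed, but conversion is measured across the whole liquid, so I need the full 30 ml. That contains 2,100 µmol of ester, giving 105 µmol converted at 15 minutes and 210 µmol at 30, or 7 µmol/min.

Does the enzyme run short of anything during a pass? Ester arrives at about 350 µmol/min, so only 2% is consumed, and glucose is also plentiful. The cofactor arrives at just 2.5 µmol/min, so it must cycle about three times per pass, but the neighbouring dehydrogenase provides exactly that regeneration. The 15 µmol pool turns over about 14 times in total. Any limitation from recycling or diffusion into the beads is part of this reactor's performance.

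Could the enzymes be deteriorating, or the ester disappearing another way? The pH is held against gluconic acid formation, and equal conversion in both intervals argues against appreciable lag, inactivation or cofactor loss. The blank empty-vector control makes host enzymes, evaporation and spontaneous hydrolysis unlikely contributors.

I would report 7 U per ml of resin, with one unit defined as 1 µmol of ester converted per minute. This is the operational activity of the coupled reactor at 37 °C, pH 6.5 and 5 ml/min, with the stated substrate and cofactor concentrations.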